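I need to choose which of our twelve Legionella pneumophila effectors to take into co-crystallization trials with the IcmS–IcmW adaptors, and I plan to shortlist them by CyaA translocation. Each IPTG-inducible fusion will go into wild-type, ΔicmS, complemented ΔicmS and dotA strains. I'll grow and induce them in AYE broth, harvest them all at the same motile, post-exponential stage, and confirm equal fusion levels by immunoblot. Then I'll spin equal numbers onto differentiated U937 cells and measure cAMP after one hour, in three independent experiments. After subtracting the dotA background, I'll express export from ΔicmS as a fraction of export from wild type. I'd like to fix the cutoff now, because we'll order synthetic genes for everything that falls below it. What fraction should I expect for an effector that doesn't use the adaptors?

You would expect a fraction of one if deleting icmS affected only the effectors that bind it. But IcmS and IcmW also sit on the tail of DotL, the coupling protein that serves effectors generally, and help keep it stable. That makes the age of your cultures important. Growing into post-exponential phase makes wild type more infectious, while in the mutant the same wait may allow unprotected DotL to be degraded. Harvesting both at the same stage therefore doesn't guarantee equal export capacity.

The hour on U937 cells could widen the gap. The mutant is poor at keeping its vacuole away from lysosomes, so it may slow its export while wild type carries on. Either effect would lower the fraction for an effector that never touches the adaptors.

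Your controls won't reveal this. The immunoblot rules out unequal fusion supply, and dotA removes signal that doesn't come through the transporter. Complementation excludes a stray mutation, but it restores the general and the specific functions of IcmS together.

There are also pressures the other way. An independent effector may face less competition when the dependent ones are no longer delivered efficiently. And strong IPTG induction could push export or cAMP production to its ceiling in wild type, making a real dependence look mild. My guess for an independent effector is somewhat below one, and a half would not surprise me. I have little confidence in that number, but I am quite sure that you shouldn't buy genes on the assumption that it is one.

So fix the rule now and let a small pilot supply the number. Put RalF, which is largely independent of the adaptors, and a dependent effector such as SidG through your exact protocol, using an IPTG level at which cAMP still rises with fusion expression. RalF's fraction is then your working expectation for an effector that doesn't use them. Provided the two references separate clearly, set the cutoff midway between them on a log scale, and order genes for the candidates that fall below it in all three experiments.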